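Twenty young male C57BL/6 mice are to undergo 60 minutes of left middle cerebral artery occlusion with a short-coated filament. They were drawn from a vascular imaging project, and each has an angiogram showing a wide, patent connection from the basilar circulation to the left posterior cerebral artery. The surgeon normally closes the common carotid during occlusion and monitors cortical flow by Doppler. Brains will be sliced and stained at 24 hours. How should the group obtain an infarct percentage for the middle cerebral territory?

An infarct forms where all routes of supply together deliver too little blood for too long. The right procedure follows from tracing those routes.

The filament blocks the origin of the middle cerebral artery, and closing the common carotid deepens the ischemia. The posterior cerebral artery has two possible sources, the carotid and the basilar circulation. If the basilar connection is missing, as in roughly half of unselected C57BL/6 mice, carotid closure can also starve the hippocampus and thalamus and about double the lesion. That risk calls for an open carotid, a temporary pterygopalatine tie, and a short coating.

Here, every angiogram shows a wide basilar connection on the operated side. The posterior artery keeps a source when the carotid closes, so the surgeon can proceed as usual.

1. Under approved anesthesia and analgesia, maintain body temperature and record baseline Doppler flow.
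2. Close the common carotid and introduce the short-coated filament.
3. Advance until flow drops sharply, looking for a fall of more than 80%, and secure the filament.
4. Withdraw it after 60 minutes and finish the operation in the usual way.
5. At 24 hours, slice and stain the brain. Obtain volumes by summing areas multiplied by slice thickness.

The calculation follows from the way injured tissue swells. Tracing the infarct directly includes added water. The opposite hemisphere, with volume C, estimates the original size of the injured one. If S is the surviving volume on the injured side, the tissue lost is C − S. Dividing by the original size gives the result:

Corrected infarct percentage = 100 × (C − S) / C.

Laboratories report mixed findings on how much carotid closure affects posterior tissue. Look at the hippocampus and thalamus while tracing the slices to confirm that they were spared.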